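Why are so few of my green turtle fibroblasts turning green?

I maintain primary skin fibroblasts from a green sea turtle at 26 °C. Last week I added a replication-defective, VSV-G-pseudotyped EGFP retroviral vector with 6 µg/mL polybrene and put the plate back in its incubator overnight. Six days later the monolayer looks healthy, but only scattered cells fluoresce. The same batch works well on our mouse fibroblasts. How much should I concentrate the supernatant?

Best answer: Before concentrating anything, try infecting at 37 °C. The temperature that suits turtle cells for growth is a poor one for a mammalian vector, and sea turtle fibroblasts can tolerate one warm night. Enzymes such as integrase may need the warmth, although that explanation is untested.

At biosafety level 2, take a six-well plate at about 40% confluence. Give each well 1 mL of filtered supernatant and 1 mL of complete medium, keeping your present polybrene concentration. Leave it at 37 °C in humidified 5% CO₂ for 12–20 hours, then change to 2 mL of fresh medium and move it back to 26 °C. Count green cells around day three and again on days five to seven, because these cells divide slowly.

Something like a third of the cells is a reasonable hope, but the evidence is narrow. Check your species first with replicate wells at 26, 30 and 37 °C, matching batch, dose and duration. At each temperature, add vector-free wells with and without polybrene. Keep whichever condition yields the most living green cells that divide again.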